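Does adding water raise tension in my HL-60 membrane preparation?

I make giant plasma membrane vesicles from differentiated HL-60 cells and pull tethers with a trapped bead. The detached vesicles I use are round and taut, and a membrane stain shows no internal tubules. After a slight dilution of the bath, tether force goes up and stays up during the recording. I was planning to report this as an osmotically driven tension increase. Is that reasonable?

Yes, it is. The case that calls for caution is an intact HL-60 cell, whose ruffles can feed out enough area to accommodate considerable swelling without a detectable force increase. Labs have had mixed results there, so measure it afresh if you move to whole cells.

You are working with detached, taut vesicles without tubules. They have left those ruffles behind, and incoming water has to stretch the membrane. Your rising force is just what that predicts.

Use the standard conversion, T = F²/(8π²κ), where F is tether force and κ is bending rigidity. For a relative result, divide each vesicle's final force by its initial force and square the answer, assuming κ stays the same. A force ratio of 1.3, for instance, would mean about 1.7 times the tension. With no cortex attached, this essentially reflects tension in the bilayer itself.

Run the usual isotonic addition to check for drift, omit vesicles that burst or leak, and report the paired ratios with their confidence interval.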